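Glance at a probe-based single-cell experiment and you might decide that a gene with low counts is weakly expressed. But each total adds up several probes, and some hardly work, perhaps because their targets are inaccessible. A gene with fewer working probes simply reads low. In general, a signal reflects how well a sequence is recovered as well as how much exists. Now try this plan.

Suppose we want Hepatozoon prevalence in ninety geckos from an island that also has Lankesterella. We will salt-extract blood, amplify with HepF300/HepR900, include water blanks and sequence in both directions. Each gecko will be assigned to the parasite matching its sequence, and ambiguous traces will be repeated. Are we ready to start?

Notice that one reaction must speak for two targets. Like those probes, the targets need not contribute equally, and here the stronger can hide the weaker altogether. Which wins? You couldn't guess from the design. These are Hepatozoon primers, yet in mixed infections they preferentially copy eimeriorinids such as Lankesterella. The trace can be beautiful, so nobody repeats it, and our prevalence comes out low.

We have no separate probe counts to inspect, so we need another assay. Amend the plan to say that a Lankesterella read means Hepatozoon undetermined. Make smears at capture, since gamonts establish hemogregarine infection. Because an empty smear can miss a light infection, run HEMO primers or melt-curve qPCR on those geckos before recording any as negative.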